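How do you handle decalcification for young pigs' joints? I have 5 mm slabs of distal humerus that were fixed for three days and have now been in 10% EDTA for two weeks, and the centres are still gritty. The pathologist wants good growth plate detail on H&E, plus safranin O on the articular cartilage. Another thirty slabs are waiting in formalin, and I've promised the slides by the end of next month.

I'd stay with EDTA and speed it up, since it best preserves both growth plate detail and safranin O staining. Two weeks isn't long for 5 mm slabs of pig bone, which can take four to eight weeks at room temperature.

Start the other thirty now, so they run in parallel. If you can, saw them to about 3 mm and trim away unneeded bone, keeping the articular surface and growth plate, because thickness matters most. Thin the current slabs too. Rinse out the formalin, then suspend them in cassettes in at least twenty volumes of 10 to 14% EDTA at pH 7.2 to 7.4. Check that pH, as unadjusted disodium EDTA is acidic and works slowly. Stir or rock continuously and change the solution every two or three days. Warming well-fixed slabs to 37 °C speeds things considerably, at some cost in proteoglycan, so compare a warmed piece with a room-temperature one early. Expect roughly two to four weeks for thin slabs.

Radiography is the best endpoint test, done weekly and more often near the end. Otherwise, cut or probe a spare slab, sparing the ones you need. Remove each as it finishes, because prolonged EDTA also leaches proteoglycan. Wash for several hours in running water and process on a long schedule. Small gritty spots in a faced block usually yield to 15 to 30 minutes of surface decalcification.

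Set a cutoff two weeks before your deadline. Wash any unfinished slabs and move them to 5 to 10% formic acid, preferably buffered, checking daily. That usually takes a few days and gives good H&E, though safranin O may be somewhat weaker. Avoid hydrochloric and nitric acids. If staining intensity will be scored, treat all slabs alike and record the times.

Take one slab right through both stains as soon as it's ready, alongside a sliver of undecalcified articular cartilage, so you can tell processing loss from real cartilage depletion.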